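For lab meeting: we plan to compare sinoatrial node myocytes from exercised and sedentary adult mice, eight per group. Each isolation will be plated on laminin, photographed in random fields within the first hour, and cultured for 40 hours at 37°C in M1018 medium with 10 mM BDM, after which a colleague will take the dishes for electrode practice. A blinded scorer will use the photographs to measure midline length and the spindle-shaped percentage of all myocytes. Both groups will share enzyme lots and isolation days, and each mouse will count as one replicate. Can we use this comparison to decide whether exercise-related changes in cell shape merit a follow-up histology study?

I need to work out what could alter cell shape before it is recorded. BDM catches my attention because, besides suppressing contraction, it affects ion channels and calcium handling, and adult myocytes also remodel and round up in culture. Forty hours of that could obscure an exercise effect. But the photographs are taken within the first hour, so neither the prolonged culture nor the electrode practice can reach the data. If BDM is already present at plating, it may relax the cells and limit hypercontracture, but that brief exposure is shared by both groups and should, if anything, help preserve resting length.

Laminin promotes spreading as well as attachment, although adult myocytes spread over days, so I expect little change in an hour. It could retain some cells better than others, but I have no particular reason to expect that preference to differ with exercise.

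Digestion comes before the photographs and deserves more thought. The enzymes damage some cells and release all of them from their mechanical surroundings. Shared lots and isolation days deal with the main technical variation. Exercise could still change the matrix enough to influence which cells are recovered, shifting the spindle-shaped percentage. That would matter for a definitive claim about the intact node, but the decision here is only whether to examine intact tissue, and the histology itself would resolve it.

Random fields and blinded scoring guard against picking attractive cells or nudging borderline classifications. Counting each mouse once avoids inflating the sample size. Eight per group could miss a subtle change, but is reasonable for finding one large enough to justify another study.

I see no risk here that undermines the comparison for its stated purpose, so I would go ahead as planned and use it to decide on the histology.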